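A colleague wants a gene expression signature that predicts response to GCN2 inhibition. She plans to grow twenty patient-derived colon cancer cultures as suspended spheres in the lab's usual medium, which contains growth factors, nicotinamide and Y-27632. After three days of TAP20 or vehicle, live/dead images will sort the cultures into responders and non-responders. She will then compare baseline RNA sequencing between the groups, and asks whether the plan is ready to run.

Every response label would come from spheres grown with Y-27632. That supplement abolishes the core killing TAP20 causes in free-floating patient colon cancer spheres, so her non-responders could include sensitive cultures. No expression analysis can repair those labels. The evidence comes from few cultures and results differ between labs, so she should test the effect in her own panel before forming groups.

She should seed each culture with and without Y-27632, at 3,000 cells per well in 96-well ultra-low-attachment plates. After three days of sphere formation, each set receives vehicle or 5 µM TAP20 for 72 hours. She should then stain live and dead cells and score the cores against the vehicle from the same medium.

Next she should compare viability, growth and compaction between the vehicle arms, because a culture that stalls after withdrawal can also conceal a response. For cells that need the supplement after dissociation, washout before dosing is worth trying, but cannot be relied on to restore killing.

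Cultures negative in both media need a TP53 check and a monolayer test that the drug blocks starvation-induced ATF4. HCT116 spheroids grown without Y-27632 should run alongside as a responsive control. Colon cancer lines need functional TP53 for this killing, but genotype is not an established predictor in patient spheres and cannot supply a missing label. Neither can glutamine restriction, under which GCN2 inhibition may kill or protect.

Cultures killed only without Y-27632 should have both results recorded and stay out of the non-responder group. Those negative in both, with working controls, count as not killed at that dose and time. Those negative with the supplement and unhealthy or untested without it are undetermined and should be excluded. If the media give similar killing, she can keep her usual one. The signature analysis should wait until these labels are in hand.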